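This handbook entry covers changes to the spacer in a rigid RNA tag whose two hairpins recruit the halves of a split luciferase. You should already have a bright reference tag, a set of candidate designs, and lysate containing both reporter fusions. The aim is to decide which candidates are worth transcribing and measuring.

Most people pick the shortest candidate, but a longer one may be brighter.

1. Fold each tag and count added base pairs, because self-pairing spacers need two nucleotides per helical step.
2. Multiply pairs by 33 degrees, since orientation matters most.
3. Avoid half turns, roughly 8 to 11 added nucleotides, which can erase signal despite flexible protein linkers.
4. Prefer full turns, roughly 18 to 22, because distance alone only weakens signal.
5. Confirm with a series spanning at least 20 added nucleotides, as these estimates come from one scaffold family.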